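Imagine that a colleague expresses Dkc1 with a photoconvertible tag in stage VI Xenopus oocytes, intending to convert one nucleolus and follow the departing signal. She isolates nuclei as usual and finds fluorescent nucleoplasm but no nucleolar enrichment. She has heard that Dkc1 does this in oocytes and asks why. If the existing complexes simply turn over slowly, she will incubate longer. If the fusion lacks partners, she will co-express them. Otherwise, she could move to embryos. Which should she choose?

The pattern is familiar at the bench, but its cause is unknown. Oocyte nucleoli might hold a limited number of complexes in which Dkc1 exchanges slowly, or the fusion might fail to assemble, possibly owing to its tag. Neither idea has been demonstrated, and neither waiting longer nor adding partners is an established fix. Her images don't count against Dkc1 being nucleolar, and she can choose without knowing the mechanism, since it can be expected to accumulate in embryo nucleoli. She should inject one- or two-cell embryos and photoconvert after gastrulation.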